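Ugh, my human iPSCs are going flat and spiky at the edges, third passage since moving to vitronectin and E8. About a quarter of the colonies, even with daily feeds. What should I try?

My best bet is early differentiation from passaging stress while they adapt, which is usually recoverable. Colonies do look flatter in E8 on vitronectin, though, so check the timing first. Spikiness that disappears as colonies fill in is harmless, especially after ROCK inhibitor. Large, loosely packed cells that persist to day four are suspect. Staining a spare well for OCT4 will settle it, and if the edges are as bright as the centers, carry on.

If they're dim, scrape off the bad colonies and passage the rest with 0.5 mM EDTA for 3 to 5 minutes at room temperature. Rinse them off gently, leaving the stickier differentiated cells behind. Pipette only once or twice, aiming for clumps of 50 to 200 µm, because tiny, sparse clumps differentiate readily. Split at about 1:4 to 1:6 for now, every four or five days, before they exceed 80% confluence. Skip Y-27632 or remove it within 24 hours.

The next suspect is tired medium, particularly if other lines on that bottle look off. FGF2 decays quickly at 37°C, so daily feeds won't help if the bottle keeps visiting the water bath. Make fresh E8, use it within two weeks, and bring only the day's aliquot to room temperature.

If the bad colonies cluster in one part of the well or attach poorly, suspect the coating. Use 0.5 µg/cm² of VTN-N for an hour at room temperature, try double that in one well, and never let it dry. Check the plates too, since Vitronectin XF calls for untreated plastic.

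You should be below about 10% differentiation within two passages. Otherwise, thaw a vial from before the switch into your old system, then change medium and matrix separately, two passages apart. Test for mycoplasma at that point, and check the karyotype if the trouble persists in the old conditions.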